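At the bottom membrane of a blood vessel cell, the regulator DLC1 can shut down activation of the signalling protein Rho. Grind up the whole cell and you miss this, because active Rho from elsewhere fills the sample.

Drug suspensions can similarly keep their average particle size while growing a few large needles, probably from dissolving smaller crystals. The measurement reflects the numerous small particles. Both readouts lose a local event in the bulk.

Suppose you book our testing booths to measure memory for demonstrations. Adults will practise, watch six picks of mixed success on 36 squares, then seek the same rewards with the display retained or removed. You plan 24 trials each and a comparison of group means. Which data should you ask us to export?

Your analysis also collapses distinguishable parts, which makes a major change in some look like a minor change in all. Participants who alter their approach are your membrane or needles, and exporting only scores could leave you overstating forgetting.

Removing the display can lead a minority of adults to copy every pick, including failures, even after practice and good quiz results. We don't know why. You need no extra instrument to find them, so request every demonstrated square, outcome and chosen square, by person and trial. Omit all-hit demonstrations, classify people with exact matches on at least half the remainder as copiers, and show the gap with and without them before describing a memory cost.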